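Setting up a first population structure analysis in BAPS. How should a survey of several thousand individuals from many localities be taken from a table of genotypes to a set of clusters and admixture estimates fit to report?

Run mixture clustering first, then estimate admixture from the best partition. With thousands of individuals, start by clustering localities as groups, which is faster and more sensitive to weak structure.

- Remove duplicates, samples and loci missing over 10 to 20% of calls, surplus siblings and tightly linked markers.
- Export to GENEPOP with one population per locality, load it, and save the preprocessed data.
- For localities, enter several upper bounds for K, such as 10, 20 and 40, repeating each five to ten times, since each entry starts one search. Raise them if results approach the ceiling.
- Cluster individuals too, as localities may contain migrants or mixed stocks. On identical data, their best log marginal likelihood should match or beat the locality score, since that partition is also a possible answer. If it falls short, raise the bound through 100, 300, 500 and 800, or until the score catches up and stops improving. The bound also sets how finely the search starts, so low values can consistently miss small, weakly differentiated clusters even when results sit well below the ceiling.
- Save the partition with the highest log marginal likelihood, checking that the best runs agree.
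- Run admixture on that file with minimum cluster size 5, 100 iterations, 200 reference individuals and 20 reference iterations. Count individuals as admixed only at p below 0.05.

Try the spatial model if structure is weak and you have coordinates. Compare with a PCA and pairwise FST, because families and geographic gradients can both produce clusters. If admixture is widespread, STRUCTURE or ADMIXTURE is more suitable.

Report the version, filters, settings, best likelihoods at both levels and agreement among runs, with a cluster map and admixture bar plot.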